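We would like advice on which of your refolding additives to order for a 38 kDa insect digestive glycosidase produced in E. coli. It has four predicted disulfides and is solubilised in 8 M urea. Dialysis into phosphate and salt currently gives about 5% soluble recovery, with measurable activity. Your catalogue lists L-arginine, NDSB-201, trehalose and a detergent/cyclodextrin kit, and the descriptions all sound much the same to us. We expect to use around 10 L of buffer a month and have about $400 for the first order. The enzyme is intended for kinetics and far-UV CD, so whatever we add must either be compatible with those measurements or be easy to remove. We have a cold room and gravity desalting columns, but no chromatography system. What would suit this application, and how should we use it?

L-arginine hydrochloride is the best first choice, but reserve part of your budget for reduced and oxidised glutathione. With four disulfides, incorrect pairing may limit recovery as much as aggregation does, and none of the four additives provides disulfide exchange.

Reduce the solubilised protein with 5 mM DTT for an hour. Dilute it slowly, about 50-fold, to 0.02 to 0.05 mg/mL in cold 50 mM Tris, pH 8.2, with 0.4 M arginine, 1 mM EDTA and freshly added glutathione (2 mM reduced, 0.5 mM oxidised). Leave it for 24 to 48 hours. Start with 1 mL trials at 0.2, 0.4 and 0.8 M arginine and compare total activity recovered. Ten litres at 0.4 M takes about 840 g, plus 6 g of reduced and 3 g of oxidised glutathione, so check that total against your budget.

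Arginine and glutathione both interfere with far-UV CD. Dialyse them out, concentrate, then desalt into 10 mM phosphate, keeping chloride low and spinning out aggregates before measurement.

If aggregation persists, try a small, cold overnight dialysis with 50 mM arginine free base added to your phosphate buffer and left untitrated (about pH 10). The alkalinity may limit aggregation but harms some enzymes, so compare with a portion titrated to pH 8, assaying both at the same pH.

If arginine disappoints, try a small pack of NDSB-201 at 0.5 to 1 M, removing it thoroughly because it absorbs strongly in the UV. Skip the detergent kit, which is harder to clean up, and trehalose, which can be a substrate or inhibitor of some glycosidases.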